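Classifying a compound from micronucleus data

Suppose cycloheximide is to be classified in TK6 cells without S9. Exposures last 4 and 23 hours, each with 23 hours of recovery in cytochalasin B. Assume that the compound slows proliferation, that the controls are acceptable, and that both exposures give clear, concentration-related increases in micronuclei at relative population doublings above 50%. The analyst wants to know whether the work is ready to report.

The usual criteria apply. Confirm that at least one concentration significantly exceeds the concurrent vehicle control, that the response follows a trend with concentration, and that it lies outside the laboratory's historical negative control range. Check also that the increase occurs at acceptable cytotoxicity, as it does here.

Exposure length needs a second look when both standard schedules are negative and there is a particular reason to expect a late response. Oestradiol is such a case. TK6 cells show no increase after 4 or 23 hours with it, but do at 40 µM and above after 48 hours followed by 23 hours in cytochalasin B. That longer arm has to be run before oestradiol is declared negative.

Cycloheximide in this example is already positive on both ordinary schedules. Although it slows growth, the assay has detected it, and a longer exposure would have no missed response to uncover. Report it as positive under the conditions tested, give the cytotoxicity at each concentration, and add no further arm.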